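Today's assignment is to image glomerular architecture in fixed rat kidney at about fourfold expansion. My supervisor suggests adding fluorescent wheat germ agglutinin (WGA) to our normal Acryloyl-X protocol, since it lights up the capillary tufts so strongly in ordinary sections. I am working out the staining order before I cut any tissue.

Strong staining will not help if the probe washes away. Acryloyl-X couples to amines, so lysine-poor WGA anchors badly, and antibody retention is no guide. I will start with biotinylated WGA, wash, bind acrylamide-modified streptavidin, and wash again before anchoring and gelation. The streptavidin polymerizes into the gel, recording where the lectin was. After digestion and protease removal, I will reveal it with a biotin-coupled fluorophore, wash and expand. Other groups report uneven success, so I will check against direct labeling, and include a WGA-free section because kidney contains plenty of biotin.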